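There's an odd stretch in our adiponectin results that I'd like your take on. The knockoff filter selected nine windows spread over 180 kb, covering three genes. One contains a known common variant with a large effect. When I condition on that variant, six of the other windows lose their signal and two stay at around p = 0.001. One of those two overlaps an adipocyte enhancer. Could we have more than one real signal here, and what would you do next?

Yes, you could, though I'd call it one established signal and a possible second. The six windows that vanished were probably tagging the known variant. The other two could be independent, but could also reflect residual LD if that variant is imperfectly genotyped or only a proxy for the causal one. A conditional p of 0.001 is suggestive after selection, and the filter's FDR applies to the whole discovery list, so it doesn't establish independence here.

I'd first check the known variant's genotype quality and repeat the conditioning with genotype coded as a category, since a large nonadditive effect can leave residual signal. Then add the best variant from each surviving window in turn. If each removes the other's association, they probably share one signal. For rare variant windows, drop variants one at a time and check whether a few carriers with extreme adiponectin drive the result.

Next, fine-map the region plus about 500 kb on each side with SuSiE, using in-sample LD and allowing up to ten effects. A second credible set in weak LD with the lead would support independence, and conditional replication in another cohort would be the most convincing evidence. If your scan paired hidden Markov model knockoffs with marginal p-values, it may select too many tagging windows. In that case, check the FDR by planting effects in your genotypes, and try sequential regression knockoffs if it's inflated.

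The enhancer overlap is only modest support, because such overlaps are common. If that signal holds, test colocalization with adipose eQTLs for all three genes before investing in CRISPRi in adipocytes.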